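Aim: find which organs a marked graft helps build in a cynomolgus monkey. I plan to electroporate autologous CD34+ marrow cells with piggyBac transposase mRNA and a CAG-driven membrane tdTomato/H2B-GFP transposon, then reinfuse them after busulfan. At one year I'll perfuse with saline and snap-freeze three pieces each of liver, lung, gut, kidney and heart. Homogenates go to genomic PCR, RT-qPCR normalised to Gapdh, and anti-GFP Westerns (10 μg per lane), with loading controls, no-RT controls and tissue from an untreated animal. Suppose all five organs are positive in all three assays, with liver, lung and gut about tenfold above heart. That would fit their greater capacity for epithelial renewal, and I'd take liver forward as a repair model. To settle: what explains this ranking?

A CD34+ graft makes blood cells, and over a year its descendants populate organs as macrophages, lymphocytes and dendritic cells. These carry the transposon and express CAG-driven GFP. Once tissue is homogenised, all three assays detect them exactly as they would detect graft-derived epithelium, so agreement between assays says nothing about cell identity.

As rough estimates, leukocytes make up 10 to 30% of cells in liver, lung and gut, against a few percent in heart. If a tenth were marked, the first three organs would contain 1 to 3% marked cells and heart a few tenths of a percent, which reproduces the tenfold difference. Marrow-derived epithelial cells, often products of fusion, are expected at roughly one in a thousand or far fewer without strong selection, even before allowing for partial marking. Their signal would be swamped.

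Residual blood could add to this, but good perfusion makes it a smaller contribution. Saline does not remove Kupffer cells, alveolar macrophages or gut lymphocytes. Differences in Gapdh expression could skew the RNA ratios but would not explain the DNA ranking.

The ranking most likely reflects each organ's content of graft-derived immune cells, and it gives no grounds for choosing liver as a repair model. Some tissue should be fixed for sections and stained for CD45 and CD68 alongside HNF4α, cytokeratin or cardiac troponin. Only marked nuclei within CD45-negative cells bearing parenchymal markers would support a contribution, and fusion would then still need excluding.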